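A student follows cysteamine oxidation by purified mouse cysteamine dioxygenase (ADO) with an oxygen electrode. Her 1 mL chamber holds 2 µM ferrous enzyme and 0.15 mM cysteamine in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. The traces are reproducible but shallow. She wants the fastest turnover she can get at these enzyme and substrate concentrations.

A cysteamine oxidation rate for mouse ADO depends strongly on how much glycerol is in the reaction, because concentrated glycerol activates the enzyme.

**Question 1. What should she change, and why?**

She should try 55% glycerol, which raises kcat/KM about sevenfold. In plain buffer, much of the cysteamine appears to bind the ferrous iron through its thiolate alone. Glycerol seems to favor the productive arrangement, with the amine attached too. Low percentages achieve little. Other thickeners cannot stand in for it, since sucrose, PEG-200 and bovine serum albumin inhibit.

**Question 2. How should she prepare the reaction, and what speed should she expect?**

She combines 688 µL of 80% glycerol by volume, 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl. Water, enzyme and substrate supply the remaining 222 µL. Glycerol in the enzyme stock counts toward the total, and any reductant or chelator needs testing first. She mixes well and equilibrates with air at 25 °C before closing the chamber, since glycerol slows oxygen transfer. She adds enzyme and starts with fresh cysteamine. Longer incubations need continued gentle aeration.

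The rate is v = kcat[E][S]/(KM + [S]), where [E] includes only ferrous enzyme. Her substrate is far below the millimolar KM, so its half-life is 0.693/((kcat/KM)[E]). Planning values of roughly 500 M⁻¹s⁻¹ with glycerol and 75 M⁻¹s⁻¹ without it predict about 12 minutes and 77 minutes.

**Question 3. How can she establish that the improvement is real?**

The evidence is limited, so she compares initial rates at 0, 40 and 55% glycerol, each with an enzyme-free control. Oxygen can be consumed without yielding product, so she also measures hypotaurine. For mass spectrometry, she dilutes the samples and calibrates each condition separately, because glycerol changes ionization. She keeps the best condition and holds glycerol constant in later comparisons.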